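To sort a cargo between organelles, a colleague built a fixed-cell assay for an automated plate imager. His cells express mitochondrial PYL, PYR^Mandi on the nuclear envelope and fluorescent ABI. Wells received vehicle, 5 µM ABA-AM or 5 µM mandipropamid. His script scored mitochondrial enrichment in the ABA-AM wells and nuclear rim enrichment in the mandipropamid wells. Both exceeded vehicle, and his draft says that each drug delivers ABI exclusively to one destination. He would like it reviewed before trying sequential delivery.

The script cannot establish exclusive delivery, because it looks only where each drug is supposed to act. Although PYR^Mandi was engineered to recognize mandipropamid, 5 µM ABA-AM still makes it bind ABI weakly, and having PYL in the same cell does not prevent this. Some cargo in the ABA-AM wells is therefore likely to be at the nuclear envelope. The effect runs one way, since mandipropamid does not detectably activate PYL. It belongs to the receptors, so it applies whichever instrument takes the images.

He should proceed as follows.

1. Rescore both structures in every well. Divide background-subtracted ABI intensity at each structure by that in nearby cytosol, excluding places where the structures overlap, and compare with vehicle.
2. Run an ABA-AM dilution series from 5 µM to below 200 nM. This is the change that matters most. At about 200 nM, unintended binding should be under roughly a tenth, while PYL should still recruit ABI within about ten minutes.
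3. Express the nuclear rim increase at each ABA-AM dose as a fraction of the increase with mandipropamid. Treat this as a practical index of misdelivery, since enrichment is not a calibrated binding efficiency.
4. Pick a dose with adequate mitochondrial recruitment and tolerable rim signal. Assess each drug separately, because equal concentrations need not recruit equally.
5. Confirm the choice in live cells by measuring ABI colocalization with both anchors before and after addition.
6. For sequential delivery, start with 200 nM ABA-AM, release the cargo with 20 µM of the antagonist PANMe, and then add 200 nM mandipropamid. Score both sites at every stage.

These concentrations rest on limited work in COS-7 cells, so his own dilution series should decide. The draft should claim selectivity only at the doses he verifies.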